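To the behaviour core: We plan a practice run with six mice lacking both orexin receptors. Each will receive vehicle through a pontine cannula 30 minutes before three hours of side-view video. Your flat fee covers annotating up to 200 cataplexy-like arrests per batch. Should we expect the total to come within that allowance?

Reply: Your vehicle sessions involve an invasive procedure, and such controls can shift an outcome on their own. That misleads when a treatment must be detected moving it the same way, as when feeding infected cells fresh medium lowers the chemical marks that a test compound was meant to lower. In these mice, limited evidence indicates that cannulation and infusion can remove about 95% of arrests, leaving fewer than one per session and almost no suppression to detect. Intraperitoneal saline has no such effect.

You, however, are asking only about an upper limit. At the unoperated rate of roughly twelve each, six mice would yield around 72 arrests. The procedure may well reduce that to a handful, but either total is comfortably below 200. Book the run as planned, at the flat fee.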